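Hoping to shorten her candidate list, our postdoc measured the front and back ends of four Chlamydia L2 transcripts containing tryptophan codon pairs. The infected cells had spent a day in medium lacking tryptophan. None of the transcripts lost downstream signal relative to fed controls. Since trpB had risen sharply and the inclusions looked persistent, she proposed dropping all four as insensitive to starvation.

She should keep them for now. Medium withdrawal can induce trpB and persistence without producing the downstream RNA loss that harsher starvation causes in ytgCR, so those markers cannot validate her negatives. The evidence is narrow, but she can test it directly. Repeat with 120 µM indolmycin in tryptophan-free medium, beside vehicle and replete controls, and confirm with titrated interferon-gamma. Compare 2^(Ct5′ − Ct3′) across conditions, accepting a negative only if a known polarity readout, such as ytgD:ytgA, falls relative to controls. So far, she has detected no polarity under medium-only limitation.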